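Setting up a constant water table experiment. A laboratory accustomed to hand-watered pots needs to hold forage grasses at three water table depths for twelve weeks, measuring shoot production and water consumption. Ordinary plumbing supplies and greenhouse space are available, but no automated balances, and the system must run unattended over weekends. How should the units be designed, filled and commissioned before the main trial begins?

I would use sealed soil columns, each fed from below by its own Mariotte bottle. This holds the water table steady without power, and the falling bottle level measures consumption.

1. Build columns from 20 cm pipe, 100 cm tall, for water tables at perhaps 30, 55 and 80 cm. Allow at least four replicates per grass and depth, plus unplanted columns to estimate evaporation. Fit each with a bottom inlet, valve and clear standpipe. If the pipe is PVC, line it with a polyethylene sleeve, open at the bottom, even though you are only harvesting shoots. Bare PVC can leave soybean stunted and shallow-rooted in wick-watered sand and calcined clay. Grasses in loam may be unaffected, but compare shoot mass and rooting depth in a few lined and bare columns before going without.
2. Make reservoirs from rigid 15 cm pipe holding about 15 litres, with a sight tube, airtight stopper and air inlet tube. The lower tip of that tube sets the water level. One litre lowers the reservoir about 6 cm.
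3. Cover the column inlet with 5 cm of gravel and mesh. Pack sieved sandy loam in weighed 10 cm layers to about 1.4 g/cm³, roughening between layers and including slow-release fertiliser. Coarse sand lifts too little water for the deeper treatments.
4. Saturate slowly from below over two days to expel air, then drain to the target levels and top up any settlement.
5. Run the units for a week with the soil covered. Once equilibrated, standpipes should hold within about 1 cm and consumption should be near zero. Withdraw 200 mL to check that each bottle bubbles and restores the level.
6. Establish the grasses with top watering for three to four weeks, then withdraw it gradually, clip to 5 cm and start measuring. Randomise within blocks, and dry clippings at 65°C every three weeks.

Read the reservoirs at the same time each morning and refill on Fridays, closing the outlet before opening the stopper so the column cannot flood. Insulate and shade them, because warming headspace air pushes water out and light encourages algae.

If airtight seals prove troublesome, use a small float valve tank for each column, supplied from a graduated container. One shared tank per depth is simpler, but sacrifices individual consumption measurements.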